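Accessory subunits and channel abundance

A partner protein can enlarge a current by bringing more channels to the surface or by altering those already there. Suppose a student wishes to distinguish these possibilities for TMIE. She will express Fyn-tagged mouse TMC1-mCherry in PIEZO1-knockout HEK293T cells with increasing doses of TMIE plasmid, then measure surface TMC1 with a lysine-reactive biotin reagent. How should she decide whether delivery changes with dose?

A row of faint bands would settle little, because this mouse construct labels poorly in these cells even when present at the surface. The good labeling of Fyn-tagged human TMC1 and mouse TMC2 does not validate the assay for it.

She should image every dose confocally with EGFP-CAAX, including TMC1 without Fyn as an intracellular reference. The quantity to compare is the Manders coefficient, here the marker intensity overlapping TMC1 divided by all marker intensity. She should then blot isolated plasma membranes from each condition. Even the intracellular reference appears in that fraction, so only relative differences are informative.

Is this certain to reveal an effect of TMIE? No. The two measurements distinguish Fyn-tagged from retained TMC1, but a modest change could escape them, and overlap demonstrates neither insertion nor the percentage of protein delivered. A conclusion about inserted channels calls for staining an extracellular epitope on intact cells.

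She should therefore infer altered delivery when both measurements move together with dose, and otherwise report that no change was established.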